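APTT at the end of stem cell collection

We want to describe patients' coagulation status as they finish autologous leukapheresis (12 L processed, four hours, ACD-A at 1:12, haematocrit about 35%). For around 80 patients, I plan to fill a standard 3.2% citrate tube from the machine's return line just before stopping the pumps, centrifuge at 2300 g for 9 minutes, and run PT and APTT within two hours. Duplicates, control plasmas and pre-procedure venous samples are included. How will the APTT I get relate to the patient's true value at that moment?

I first need to ask what is in the return line. It carries blood that the machine has just anticoagulated, before the patient has diluted and metabolised that citrate. My tube then adds a second dose, while the assay adds back a fixed amount of calcium intended for only one.

Is the excess large enough to matter? At a haematocrit of 35%, a normal tube gives roughly 16 mM citrate in plasma. ACD-A contains about 113 mM citrate, so at 1:12 the circuit plasma already holds roughly 14 mM. After the tube's contribution, I estimate 27 mM, much like a half-filled tube. Mixing equal volumes of plasma, reagent and 25 mM calcium chloride then gives about 9 mM citrate against 8 mM added calcium, instead of the usual 5 against 8. Free calcium will fall substantially and clotting will slow. The acidity of ACD-A may add to this, although reagent buffering should make it secondary.

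I also wonder whether this simply reflects the patient's own citrate load. However, circulating citrate is typically around 1 to 2 mM, far below the circuit level. ACD-A also dilutes the line plasma by roughly 12%, which lengthens the time a little further, but correcting for dilution would leave the calcium problem untouched. Duplicates, control plasmas and baseline venous samples would not expose it, and the before-and-after difference would look like a procedure-induced coagulopathy.

I therefore expect the APTT to be falsely long, possibly markedly so, with the PT usually less affected. The size depends on the reagent, so I would not apply a correction factor. I would draw the final sample from a peripheral vein away from the return site, preferably in the opposite arm, as the procedure ends. Pairing that with a return-line sample in a few patients would show the bias, and measuring ionised calcium separately would capture the real citrate effect that recalcified assays hide.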